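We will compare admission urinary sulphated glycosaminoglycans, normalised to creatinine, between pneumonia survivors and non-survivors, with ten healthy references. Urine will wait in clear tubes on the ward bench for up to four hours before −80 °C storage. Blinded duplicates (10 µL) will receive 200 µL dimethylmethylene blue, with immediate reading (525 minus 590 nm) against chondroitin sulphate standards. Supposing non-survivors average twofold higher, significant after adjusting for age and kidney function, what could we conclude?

A twofold difference would mean that higher urinary sulphated glycosaminoglycan per unit creatinine at admission is associated with death, beyond what age and measured kidney function explain. The healthy references would indicate whether survivors are also above normal.

Could the wait on the bench produce that difference? Survivors' samples would have to lose about half their glycosaminoglycan while those of non-survivors were spared. These are very stable polysaccharides, however. They absorb essentially no room light and do not hydrolyse appreciably in four hours at urinary pH and room temperature. Enzymatic or bacterial breakdown should be slight over that time, and moderately shortened chains still bind the dye. Creatinine is also stable for this period. Both groups go through the same handling, so any small proportional loss would largely cancel in the comparison.

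The collection procedure is therefore adequate. We would conclude that non-survivors had about twice the admission level of survivors, and report it as a candidate prognostic marker, without claiming that it causes the worse outcome.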